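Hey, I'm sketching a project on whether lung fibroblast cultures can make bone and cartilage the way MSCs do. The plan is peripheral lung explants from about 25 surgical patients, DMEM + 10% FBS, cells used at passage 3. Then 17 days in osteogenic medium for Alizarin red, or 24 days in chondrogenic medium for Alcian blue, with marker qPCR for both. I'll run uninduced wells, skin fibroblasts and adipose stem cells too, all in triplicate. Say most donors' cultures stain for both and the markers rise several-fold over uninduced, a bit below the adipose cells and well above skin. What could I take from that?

The main thing I'd ask is whether the staining really reflects differentiation. Osteogenic medium is rich in phosphate, so calcium can deposit on stressed or dying cells and take up Alizarin red. Fibroblasts also make some glycosaminoglycan anyway, which Alcian blue will pick up.

Your design deals with that well, though. Passive precipitation wouldn't explain a several-fold rise in bone markers, and the uninduced wells show you the baseline matrix staining. The skin fibroblasts get the same induction media, so their much weaker response argues against this being something any fibroblast does under those conditions. The adipose cells show that the protocols work and give you a benchmark. With stains and transcripts agreeing for both lineages in most of about 25 donors, an artefact is an unlikely explanation.

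You are measuring whole cultures, so the result could come from most of the cells or from a progenitor subset that grew out of the explants. You'd need clones to say that a single cell can take both routes, but your question is about the cultures, and that answer is the same either way. I'd report the proportion of donors responding and use donors as the unit of analysis, with the triplicates averaged.

You could conclude that passage 3 peripheral lung fibroblast cultures from most of these patients have MSC-like osteogenic and chondrogenic capacity in vitro. Under your conditions, that capacity is a little below that of adipose stem cells and well above that of skin fibroblasts.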